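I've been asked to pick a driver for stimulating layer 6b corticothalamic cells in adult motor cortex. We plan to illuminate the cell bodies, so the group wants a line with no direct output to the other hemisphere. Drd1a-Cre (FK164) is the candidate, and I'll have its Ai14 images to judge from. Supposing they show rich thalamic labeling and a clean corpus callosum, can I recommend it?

My recommendation would rest on the clean callosum, and that is the part of the picture I cannot use. This line shows callosal fibers and contralateral branches with Cre-dependent viral GFP despite the empty tract in Ai14. Motor injections show the route clearly. Rich thalamic labeling only tells me that the pathway we want is there.

I should map what our own coordinates would recruit. I'll put 200 nL of AAV2-CAG-Flex-ArchT-GFP into one motor cortex in Cre;Ai14 adults, include strongly expressing, large injections, and note any spread to layer 6a or adjacent areas. A Cre-negative littermate gets the same surgery. At three to four weeks I'll go through serial images of the callosum and the opposite motor cortex.

To believe the axons, I need red label in the green somata and nothing green in the littermate. Otherwise I'll cut the dose and redo it.

I'll tell the group that this driver reaches the thalamus, and that we should not design the experiment around its output staying in one hemisphere.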